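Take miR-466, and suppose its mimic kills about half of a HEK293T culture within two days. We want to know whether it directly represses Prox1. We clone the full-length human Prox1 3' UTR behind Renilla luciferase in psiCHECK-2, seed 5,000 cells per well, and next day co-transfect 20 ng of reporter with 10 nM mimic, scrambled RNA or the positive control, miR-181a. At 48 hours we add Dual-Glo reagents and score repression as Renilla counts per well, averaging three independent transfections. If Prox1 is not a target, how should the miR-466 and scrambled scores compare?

Let's follow a cell through the experiment. It takes up reporter and mimic together, and within hours miR-466 is loaded into Argonaute and acting on its real targets. The cell starts making Renilla, but over the next two days it has about an even chance of dying. If it dies, production stops and its luciferase leaks out and loses activity. Meanwhile, its counterpart in the scrambled well keeps dividing and making enzyme.

When we add Dual-Glo, we therefore count light from roughly half as many living cells. Renilla per well cannot distinguish that loss from repression, and averaging three transfections simply reproduces it. We might also worry that stressed survivors express less reporter. That could deepen the drop, but cell loss alone is enough to mislead us.

So even if Prox1 is not a target, we should expect miR-466 to score roughly half of scrambled, perhaps lower, and it could look as convincing as miR-181a. We should divide Renilla by the firefly signal that psiCHECK-2 and Dual-Glo already provide, which should bring a non-target close to scrambled. Since stress may affect the two luciferases unequally, we should also run the empty vector with each RNA and read at about 24 hours. We would claim direct targeting only if mutating the predicted seed sites abolishes the normalised repression.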